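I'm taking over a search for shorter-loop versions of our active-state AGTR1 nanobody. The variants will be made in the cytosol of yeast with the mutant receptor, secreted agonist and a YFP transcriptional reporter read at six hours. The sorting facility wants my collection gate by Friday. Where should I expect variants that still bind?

My instinct says low YFP, since they'd obstruct the G protein. But known active-state nanobodies boost this mutant's agonist response about two- to tenfold or more without affecting baseline. A low gate would throw such binders away.

Before Friday I'll run our parent and an irrelevant nanobody separately in the screening setup, comparing density-corrected YFP at no, middle and maximal agonist. If the parent brightens cells, I'll request the high gate, and if it dims them, the low gate. If nothing shifts, I'll check expression and agonist response, then request both tails separately.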